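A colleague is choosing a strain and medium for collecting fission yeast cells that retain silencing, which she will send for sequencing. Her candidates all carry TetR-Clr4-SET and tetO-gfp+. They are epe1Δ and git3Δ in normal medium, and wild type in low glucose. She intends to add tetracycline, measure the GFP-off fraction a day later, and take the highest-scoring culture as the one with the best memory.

That ranking would mix memory with starting state. Although git3Δ and low glucose lower Epe1 and increase silencing outside the mating-type boundary, both weaken this reporter's silencing before release. She should first run each candidate beside wild type in normal glucose, without tetracycline, using identical cytometer settings and size gates. Wherever GFP is reproducibly shifted upward, she should report a starting defect and leave inheritance unresolved. Dividing by the initial off fraction cannot make the chromatin equivalent. For the collection, she should use epe1Δ in normal medium, where most cells stay off.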